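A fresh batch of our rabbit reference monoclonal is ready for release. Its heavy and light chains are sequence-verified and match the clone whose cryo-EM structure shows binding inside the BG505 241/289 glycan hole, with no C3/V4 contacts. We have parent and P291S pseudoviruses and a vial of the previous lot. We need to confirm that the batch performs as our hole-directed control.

P291S escape is ambiguous when an antibody's target is unknown, because the mutation also blocks C3/V4 antibodies. This clone's footprint is already established, so the ordinary two-virus check is sufficient.

1. Titrate both lots against both viruses in one run, so that day-to-day variation cannot distort the comparison.
2. Compare their parent IC50 values to verify potency.
3. Calculate 100 × parent IC50 / P291S IC50 to verify the expected drop to well below 50%.
4. Release the batch if the lots agree within assay variation. Further mapping mutants would not change this decision.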